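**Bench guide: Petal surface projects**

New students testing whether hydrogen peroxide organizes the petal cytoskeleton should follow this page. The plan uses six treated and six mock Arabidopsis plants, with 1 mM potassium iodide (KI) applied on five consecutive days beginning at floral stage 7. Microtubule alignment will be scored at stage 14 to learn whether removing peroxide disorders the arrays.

1. **Reserve petals from every plant for two ROS stains.** Repeated KI boosts the superoxide signal in Arabidopsis petals, which an H2O2 stain misses. Support for this is limited to qualitative micrographs with one stain.

2. **Label one batch for superoxide.** Use 40 µM dihydroethidium (DHE) in 50 mM PBS, pH 7.4, for 30 minutes (excitation 514 nm, emission 520–600 nm).

3. **Label the other for H2O2 to verify scavenging.** Use 10 µM CM-H2DCFDA in that buffer for 30 minutes, followed by three washes (excitation 488 nm, emission 500–570 nm).

4. **Quantify against mock.** Lock the acquisition settings and match epidermal regions, because both dyes give only relative readings.

5. **Read the direction from your own samples.** Labs get different outcomes: KI weakens superoxide staining in roots of ROS-overproducing mutants or after pathogen exposure. Here, expect DHE to climb.

6. **Corroborate a DHE change with nitroblue tetrazolium.** A dye artifact would otherwise pass for superoxide.

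7. **Put both signals in the alignment figure.** Staining cannot identify the driver, so attribute reduced alignment to "KI treatment" in the legend.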